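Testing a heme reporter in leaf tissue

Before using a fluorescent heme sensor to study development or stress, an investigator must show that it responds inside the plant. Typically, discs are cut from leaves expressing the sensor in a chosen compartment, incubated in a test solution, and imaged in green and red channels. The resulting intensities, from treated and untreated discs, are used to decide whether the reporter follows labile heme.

These intensities come from two linked fluorophores: EGFP, which bound heme quenches, and mKATE2, which serves as the reference. Summed EGFP divided by summed mKATE2 therefore falls when more heme reaches the sensor. Bathing discs in hemin without surfactant may produce no detectable fall, even in the cytosol. Limited uptake is the probable cause, so this outcome does not condemn the reporter.

The better test uses the plant's biosynthetic pathway. Supply the precursor 5-aminolevulinic acid at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for about 24 hours without light. Give other discs the synthesis inhibitor gabaculine at 0, 125, 250 and 500 µM for equally long. Relative to age-matched mocks, the precursor should decrease cytosolic, plastid and mitochondrial ratios, and the inhibitor should increase them. The nucleus changes little.

Opposing shifts, with a baseline independent of expression, validate the sensor even if total extractable heme stays constant. The evidence is limited and laboratories report differing outcomes, so compare hemin and precursor in your own tissue.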